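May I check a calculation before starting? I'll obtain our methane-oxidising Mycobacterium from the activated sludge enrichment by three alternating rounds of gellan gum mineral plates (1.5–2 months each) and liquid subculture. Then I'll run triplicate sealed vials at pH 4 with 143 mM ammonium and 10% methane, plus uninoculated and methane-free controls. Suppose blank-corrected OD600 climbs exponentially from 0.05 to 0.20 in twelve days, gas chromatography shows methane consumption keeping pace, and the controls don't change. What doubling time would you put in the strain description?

Optical density tracks biomass, so during exponential growth we just count doublings. Going from 0.05 to 0.20 is two, and the matching methane consumption and flat controls tie that growth to methane. Could sludge bacteria living on by-products have come along and skewed it? They would have to survive three rounds of colony picking and then make up a large, changing share of the turbidity. Any stragglers would live on the little carbon the methanotroph leaks, so they should stay minor and follow its pace, leaving the slope much the same. I'd put a doubling time of about six days (specific growth rate roughly 0.12 per day) at pH 4 with 143 mM ammonium and 10% methane.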